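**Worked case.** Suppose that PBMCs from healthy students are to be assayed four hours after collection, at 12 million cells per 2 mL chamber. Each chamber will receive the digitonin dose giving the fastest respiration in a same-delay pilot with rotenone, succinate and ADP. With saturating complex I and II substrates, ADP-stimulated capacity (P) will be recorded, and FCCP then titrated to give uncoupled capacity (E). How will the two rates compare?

**Solution.** Deterioration of the blood comes to mind first, but four hours is well inside the 24-hour working limit. The weaker point is that a short assay sets the conditions for a longer one. Whenever a pilot leaves out a step, its apparent optimum may harm that step without giving any sign.

Here the missing step is uncoupling. Healthy PBMCs should have E about equal to P, yet this plan risks giving E below P, sometimes by more than a fifth. An unwary reader would diagnose impaired electron transfer. The chain has just sustained P, however, so its true capacity must be at least that large.

The direction of this error has to be learned as a fact about PBMCs, since its mechanism is unknown. Their response to digitonin with succinate and ADP has two phases, and the maximum lies at an excessive dose. The titration should therefore serve only to bracket lower doses.

Give separate chambers 2, 3, 4, 5 or 6 µg/million cells, together with pyruvate and malate. After about 15 minutes, add ADP, glutamate and succinate for P, then titrate FCCP carefully for E. Subtract from both the rate remaining after rotenone and antimycin A. If E exceeds P, suspect too little digitonin, because FCCP enters cells that ADP cannot reach. If E is below P, or both have fallen, suspect too much. Adopt the dose at which E/P is nearest 1 and both rates remain high.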